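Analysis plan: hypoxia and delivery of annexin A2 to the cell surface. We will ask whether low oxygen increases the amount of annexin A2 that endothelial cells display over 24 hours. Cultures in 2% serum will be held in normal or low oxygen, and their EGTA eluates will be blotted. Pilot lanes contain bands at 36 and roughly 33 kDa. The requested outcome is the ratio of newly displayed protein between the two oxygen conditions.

Protect the protein with both 30 µM chymostatin and 0.66 µM α2-antiplasmin throughout the incubation in both oxygen conditions. The 33 kDa form can arise mainly from a chymotrypsin-like activity, probably in serum, while plasmin gives a fragment of nearly the same size. With just one blocked, the 36 kDa band still undercounts surface protein, and a change in cleavage could pass for a change in delivery.

Preparation. We will remove existing surface protein with 10 mM EGTA in calcium- and magnesium-free Hank's solution for 20 minutes at 4°C. The usual medium will go back on with both inhibitors already present. Chymostatin will be added fresh because it is short-lived in water.

Controls. Each oxygen condition will include untreated and single-inhibitor wells. Unstripped cultures will be examined separately, since plasmin contributes less visibly there. Serum and supplement will be assayed with a chromogenic chymotrypsin substrate, and low activity will not be dismissed.

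Detection. EGTA eluates will be run to separate 30–36 kDa clearly and probed with a C-terminal antibody. Lysate from stripped cells will define full length.

Acceptance. Doubly protected lanes must show only very faint signal below 36 kDa. A lower band that has sharpened or moved, or a new one near 31 kDa, will be treated as continuing cleavage. Only after this check will we divide the low-oxygen 36 kDa signal by the normal-oxygen signal, for equal cell numbers.

Release. Plasmin inhibitors, including this pair, can increase shedding of membrane-bound annexin A2 and so alter trafficking measurements. We will clear the medium at 2,000×g for 5 minutes, pellet membranes at 17,000×g for 30 minutes and report their blot beside the surface ratio.

Limits. The approach has only qualitative support from one endothelial line, and the chymotrypsin-like enzyme is unidentified. We will repeat the inhibitor comparison for any new serum lot, cell type or serum-free medium.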